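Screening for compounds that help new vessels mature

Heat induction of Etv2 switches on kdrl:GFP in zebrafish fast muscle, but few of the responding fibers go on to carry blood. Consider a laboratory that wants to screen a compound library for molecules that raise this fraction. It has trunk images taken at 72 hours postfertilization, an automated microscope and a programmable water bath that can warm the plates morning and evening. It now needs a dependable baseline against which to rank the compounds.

The screen depends on having responding fibers in the vehicle wells, and a single heat shock is the best starting point. Twice-daily heating might seem to support partly converted cells. However, Etv2 normally acts only briefly, and four shocks 12 hours apart leave essentially no ectopic kdrl:GFP. On that baseline, useful compounds could appear inactive, while any that merely weakened induction could look like hits.

Establish the assay in six steps.

1. Confirm the factor's natural time course. A peak followed by a decline argues for starting with one pulse, here 30 minutes at 38.5°C.

2. Heat separate groups once at different ages. Fast muscle is competent at roughly 22 to 30 hours, and later heating adds risk without recruiting fibers.

3. Measure clearance and reporter onset. Etv2 protein fades around eight hours after heating, as GFP emerges. Its transcript persists longer, making twice-daily induction nearly continuous.

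4. Compare one, two and four shocks, beginning at 24 hours and imaging at 72. Heat siblings lacking the inducible transgene identically. This comparison matters most and should precede any use of the library. Where practical, include continuous induction with and without withdrawal, and score early and mature markers.

5. Record edema and intersomitic vessel fluorescence. Loss of native signal suggests toxicity or lost identity. Use cell tracking, apoptosis staining and longer recovery to distinguish dying cells from slow ones.

6. Verify muscle origin with a lineage label and function by perfusion. Rank compounds by perfused muscle-derived cells divided by all tracked fibers, relative to vehicle. Expect a baseline of only a few percent, and remember that survival and maturation require VEGF signaling.

The warning about repetition rests on qualitative evidence from ubiquitous Etv2 expression at one spacing. Reassess the schedule when validating hits in cultured human cells, which can convert during several days of uninterrupted ETV2 induction.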